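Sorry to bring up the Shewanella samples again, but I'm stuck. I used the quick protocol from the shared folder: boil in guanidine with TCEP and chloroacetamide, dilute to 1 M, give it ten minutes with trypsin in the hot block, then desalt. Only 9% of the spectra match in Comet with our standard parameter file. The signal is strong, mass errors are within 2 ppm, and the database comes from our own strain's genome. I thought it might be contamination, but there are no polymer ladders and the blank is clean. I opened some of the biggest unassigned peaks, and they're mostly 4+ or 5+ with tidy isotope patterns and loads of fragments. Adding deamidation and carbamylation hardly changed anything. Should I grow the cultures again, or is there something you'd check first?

Don't regrow them yet. Search again with five missed cleavages, which may double your peptide count or better. My best bet is incomplete digestion: ten minutes is very short, 1 M guanidine inhibits trypsin, and a block still hot from boiling would inactivate it. Long, highly charged peptides can then dominate, and the usual limit of two missed cleavages excludes many of them.

To check, plot the masses of all fragmented precursors, including unmatched ones, using M = z × (m/z − 1.0073). Thorough digests fall mostly below 3,000 Da. Set Comet to cover what you see, for example charges up to 8+, a mass limit of 6,000 to 8,000 Da and the maximum peptide length your version allows.

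Search one file at two through five missed cleavages, holding 1% FDR and other settings constant. Added peptides that contain the extra uncleaved sites and score well above decoys would confirm it. For all samples, use the smallest limit where counts level off, or five if they're still rising. Check the protocol's digestion time and temperature with its author too, in case there's a typo.

If you need more depth, you can probably rescue the remaining desalted material. Dry one aliquot, redissolve it in 50 mM ammonium bicarbonate, confirm the pH is about 8, and digest overnight at 37 °C with fresh trypsin at 1:50 by mass. Acidify, desalt and rerun. If you get mostly 2+ and 3+ ions and more matches, treat the rest identically. For leftover lysate, dilute the guanidine to 0.5 M or less first, ideally adding Lys-C at 1:100.

If neither test helps, run an open search in FragPipe to reveal unexpected modifications, and confirm that your Comet file has fixed cysteine carbamidomethylation and fragment settings that suit the detector.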